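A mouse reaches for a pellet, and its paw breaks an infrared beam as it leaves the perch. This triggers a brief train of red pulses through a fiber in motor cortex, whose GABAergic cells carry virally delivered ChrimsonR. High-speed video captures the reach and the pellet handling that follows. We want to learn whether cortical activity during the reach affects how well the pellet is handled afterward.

Suppose each pulse suppresses firing for a time D. Continuous silence then requires a frequency of at least 1/D. Because D reflects the whole circuit, it can greatly exceed channel and synaptic decay times, and 100 ms implies just 10 Hz. Extra pulses cannot push firing below zero, but can extend inhibition into pellet handling.

Therefore, start at 10 Hz (2 ms, 2 mW), record spikes at neighboring frequencies, and keep the lowest that silences fully with prompt recovery. These values are provisional and regional: superior colliculus may need 20 Hz.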